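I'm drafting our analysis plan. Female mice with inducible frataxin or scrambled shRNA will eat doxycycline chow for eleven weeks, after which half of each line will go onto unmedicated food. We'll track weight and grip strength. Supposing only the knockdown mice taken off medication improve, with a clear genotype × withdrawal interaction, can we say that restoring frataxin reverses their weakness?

Your treatment ends an exposure at the same moment as it corrects a defect. Whenever a defect sensitizes animals to that exposure, removing it helps them selectively, even if the defect remains.

Doxycycline slows mitochondrial translation, which scrambled controls may tolerate far better than frataxin-deficient mice. Drug relief thus predicts your interaction too, and your sentence could exaggerate frataxin's role, particularly as muscle protein may not recover. This sensitivity is only suggested, and not every lab's results agree, so check it in your animals.

You could say that the syndrome is reversible. To credit frataxin, keep doxycycline unchanged and randomize weak mice to an shRNA-resistant frataxin AAV or empty vector. Titrate toward normal expression, avoiding cardiac excess, and measure protein in muscle, nervous tissue and heart. Run withdrawal alongside, but rest the claim on whether the vector improves grip.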